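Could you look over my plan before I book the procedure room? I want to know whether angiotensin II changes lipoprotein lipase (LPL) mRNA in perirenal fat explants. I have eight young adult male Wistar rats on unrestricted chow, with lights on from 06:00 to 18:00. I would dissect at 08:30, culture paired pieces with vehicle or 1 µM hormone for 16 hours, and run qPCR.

Move euthanasia to noon, six hours after lights-on, and leave chow available until then. Feeding alone will not secure a response. Angiotensin II lowers LPL mRNA in perirenal fat taken six or twelve hours after lights-on, but has no detectable effect on fat taken at lights-on or mid-dark. This tracks the abundance of phospholipase C β4, which relays the signal. Your 08:30 slot is untested and near an unresponsive time, so it risks a false negative. The timing evidence is limited, so first compare suppression in pilot collections at 06:00 and noon.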